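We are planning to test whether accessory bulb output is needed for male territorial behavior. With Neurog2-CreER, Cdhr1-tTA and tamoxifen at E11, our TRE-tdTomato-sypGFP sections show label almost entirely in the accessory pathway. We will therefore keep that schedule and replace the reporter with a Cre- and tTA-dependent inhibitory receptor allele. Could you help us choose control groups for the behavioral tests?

Before choosing groups, establish which neurons you would silence. Your reporter largely misses main bulb mitral axons, and early induction tags mitral cells along with accessory neurons. The receptor allele need not share that blind spot. You could impair ordinary smell and credit the behavioral change to the accessory system, and neither vehicle nor receptor-negative controls would expose the mistake.

First, induce your current cross at E12.5, when tagged mitral cells are abundant. If their axons remain faint or absent, your existing sections offer no evidence of specificity.

Second, run your exact E11 protocol with ROSA26-TRE-mGFP. Look for labeled mitral cells and follow their axons into piriform cortex, distinguishing them from locally labeled neurons.

Third, stain for the receptor itself in both bulbs, because it may have its own expression bias. Do not estimate mitral involvement by scaling your tdTomato counts, as the evidence on these biases is too thin to supply a correction factor.

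If mitral cells express the receptor, find a more selective approach or describe the experiment as silencing early-born neurons of both pathways.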